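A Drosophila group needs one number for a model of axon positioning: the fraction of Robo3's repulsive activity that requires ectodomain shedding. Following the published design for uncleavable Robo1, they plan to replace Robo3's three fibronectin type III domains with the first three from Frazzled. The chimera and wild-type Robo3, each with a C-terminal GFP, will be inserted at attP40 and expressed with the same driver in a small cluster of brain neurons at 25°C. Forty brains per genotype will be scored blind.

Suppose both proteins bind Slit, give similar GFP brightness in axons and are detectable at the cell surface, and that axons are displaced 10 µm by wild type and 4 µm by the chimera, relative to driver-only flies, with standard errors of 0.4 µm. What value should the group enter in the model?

The tempting calculation is one minus 4/10, or 0.60, with a standard error of about 0.04. That is the fraction of displacement lost with the swap. To call it the fraction requiring shedding, we need the swap to stop shedding and leave everything else alone.

Several worries fall away. The attP40 site can affect neurons and GFP can affect a receptor's tail, but both constructs share them, along with the driver and temperature. Blind scoring of forty brains makes bias or noise an unlikely explanation. Slit binding and axonal brightness argue against gross misfolding or poor expression, although being detectable at the surface doesn't establish equal amounts there.

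Now what do the Frazzled domains bring with them? We are treating them as an uncleavable spacer, yet they come from a receptor family that is itself shed. Their success in Robo1 doesn't tell us where, or whether, Robo3 is cut, or whether the new junctions resist proteases. None of our observations measures cleavage, since a C-terminal GFP glows on both intact receptor and the fragment left behind.

We have also removed three native domains that help set the receptor's shape, its spacing from the membrane and its contacts with other receptors. A chimera could bind Slit normally and transmit the signal poorly for any of those reasons.

Could 0.60 at least be a bound? If the swap impairs signalling directly, the true fraction could be zero. If it only partly blocks cleavage, the remaining 4 µm could all depend on shedding, and the fraction could be one. Both fit these results, even granting that displacement is proportional to activity.

I'm confident, then, that the group should enter no measured value from this experiment. They should leave the parameter free between zero and one, and report 60% as the effect of the domain swap. Before fixing it, we would need a fragment blot showing that Robo3 is shed and the chimera is not, and evidence that restoring cleavage to the chimera restores repulsion.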